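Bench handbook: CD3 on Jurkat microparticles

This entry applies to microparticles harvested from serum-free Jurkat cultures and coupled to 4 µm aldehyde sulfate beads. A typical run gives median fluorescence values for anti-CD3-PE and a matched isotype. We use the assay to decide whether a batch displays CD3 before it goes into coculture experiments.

Judge every batch against microparticles from confirmed CD3-negative B cells and monocytes.

1. Prepare and stain equal amounts identically, because anti-CD3 can exceed isotype on particles without CD3.
2. Test the antibody on blocked, empty beads, because blocking may leave binding to latex.
3. If that binding persists, try staining and washing before coupling, which limits free antibody reaching the latex. Retain the negative particles, since sticking to particles remains possible.
4. Accept CD3 only when Jurkat minus negative fluorescence consistently exceeds variation among negative preparations, because smaller differences may be background.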